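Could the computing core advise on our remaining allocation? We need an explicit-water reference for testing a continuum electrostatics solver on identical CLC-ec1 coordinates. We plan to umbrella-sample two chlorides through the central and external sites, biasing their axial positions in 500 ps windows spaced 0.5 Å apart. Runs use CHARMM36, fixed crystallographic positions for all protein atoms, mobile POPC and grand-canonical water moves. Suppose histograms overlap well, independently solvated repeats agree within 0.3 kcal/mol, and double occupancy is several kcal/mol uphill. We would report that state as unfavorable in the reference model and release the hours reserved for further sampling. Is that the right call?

Good overlap and close agreement between independent repeats would ordinarily justify stopping. The result deserves a second look because CLC-ec1 can bind chloride at both sites when the external gate is open, so the question is whether more sampling could reverse the sign.

The strongest candidate is the frozen protein. Two nearby anions repel, and small backbone and side-chain adjustments can help accommodate them. In the wild-type crystal structure, Glu148 also occupies the external site. Fixed coordinates could therefore make double occupancy much less favorable than in the real transporter. However, the purpose is to test a continuum solver on those same coordinates. Rigidity is part of the model's definition, and allowing relaxation would introduce a contribution absent from the intended comparison. Longer runs with fixed atoms would not recover it anyway.

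Slow hydration is the next candidate, since 500 ps is short for water exchange in a buried pore. Grand-canonical moves address that bottleneck directly, and agreement between independently solvated repeats argues against trapped water counts. Unsampled lateral ion positions are possible in principle, but a narrow, rigid pore offers few alternatives and no slow side-chain rearrangements. Lipids relax slowly, yet they do not line these sites and are unlikely to shift the result by several kcal/mol. Missing polarization may affect physical accuracy, but it belongs to the chosen force field and cannot be cured with additional hours.

None of these mechanisms is likely to overturn a penalty roughly ten times the disagreement between repeats. With high confidence under the stated outcomes, this is the right call. Report double occupancy as unfavorable in the fixed-coordinate CHARMM36 reference model and release the remaining hours.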